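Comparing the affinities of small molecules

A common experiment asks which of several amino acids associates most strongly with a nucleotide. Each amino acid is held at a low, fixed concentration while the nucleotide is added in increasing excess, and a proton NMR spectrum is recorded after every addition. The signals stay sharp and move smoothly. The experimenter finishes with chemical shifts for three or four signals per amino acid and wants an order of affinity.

Each amino acid supplies several signals, and their apparent dissociation constants can differ enough to reverse the order. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is nucleotide concentration, as a diagnostic. Extreme values often come from small or nearly linear shifts, so avoid averaging. Rank by one Kd fitted jointly to each molecule's protons, showing their individual spread. If large, saturating shifts conflict, report them separately. Accept an order only if it survives omitting each proton in turn. Pooling remains unvalidated for amino acid–nucleotide binding, so confirm important rankings by another technique.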